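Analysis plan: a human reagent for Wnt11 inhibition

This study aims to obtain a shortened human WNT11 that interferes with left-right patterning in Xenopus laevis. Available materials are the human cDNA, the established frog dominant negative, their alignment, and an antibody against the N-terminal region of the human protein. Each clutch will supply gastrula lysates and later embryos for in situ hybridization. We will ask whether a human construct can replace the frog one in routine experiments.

Comparisons. Endpoint will be an experimental variable, because an equivalent cut can strengthen one ortholog and weaken another regardless of the conserved cysteine. We will test tail-free stops after residues 271, 277 and the aligned 283. Siblings will receive equal dorsal mRNA doses, with full-length WNT11 and the frog inhibitor as references.

Abundance. Each human band will be divided by its loading control and reported relative to the equally normalized full-length band. These ratios will be treated as semi-quantitative.

Primary outcome. We will tabulate left, right, bilateral and absent pitx2c by clutch. Increased absence over uninjected siblings will indicate inhibition, while mainly bilateral expression will suggest overactivation. Malformation occurs in both situations and will not determine selection.

Decision rule. We will advance the well-accumulating candidate with the greatest increase in absence. Confirmation will use organizer nodal1 after plasmid injection and, if feasible, wild-type rescue. Each construct's own pilot rates will set its sample size.

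Limits. We expect 271 to outperform 283, but prior evidence is narrow and offers no prediction for 277. The winner will be described only as the best endpoint tested.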